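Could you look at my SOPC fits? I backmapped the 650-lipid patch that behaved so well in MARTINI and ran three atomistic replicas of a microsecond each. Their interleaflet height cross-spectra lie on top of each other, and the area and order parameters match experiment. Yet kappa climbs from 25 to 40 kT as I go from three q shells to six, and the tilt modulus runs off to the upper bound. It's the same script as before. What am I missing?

Your patch is probably too small for atomistic cross-spectra. Leaflets undulate together only below a wavevector qd, which can be lower than in MARTINI. Decoupling removes power, inflating kappa, and since the tilt term can only add power, its modulus hits the bound.

Multiply your model by 1 − (q/qd)⁴, leave qd free, and fit at least four shells below 0.9qd. SOPC's qd is uncertain, but if it's near 0.8 nm⁻¹, only two of yours qualify. Longer runs can't add shells, so try about 1,800 lipids and recheck qd.

Before rebuilding, refit the same trajectories using the power spectrum of the mean leaflet height, keeping both bending and tilt terms. A stable kappa and finite tilt modulus would implicate decoupling.

If the drift remains, suspect smoothing from gridding or interpolation. Change the grid spacing, and if the high-q points move, correct for that attenuation. Failing that, use the longitudinal lipid director spectrum, which suits 650 lipids. Treat 25 kT as provisional, since three shells can be biased too.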